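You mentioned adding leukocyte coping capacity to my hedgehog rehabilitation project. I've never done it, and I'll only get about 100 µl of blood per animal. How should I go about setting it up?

Use a small-volume luminol assay, comparing PMA-stimulated with unstimulated whole blood. Your 100 µl is enough, but pilot it on a few animals first, as conditions may need adjusting for hedgehogs.

- Collect into a small lithium heparin tube, avoiding EDTA. Start at a fixed interval, ideally within 30 minutes.
- For each tube, mix 10 µl blood, 90 µl of 100 µM luminol in PBS, and 10 µl of either 10 µM PMA or matching vehicle. Duplicates use 40 µl.
- Keep tubes at 37 °C and read for 30 seconds every five minutes. Run the pilots for 90 minutes to find the peak, or longer if the curves haven't turned down, since it can come anywhere from about ten minutes to an hour depending on species and protocol. Try final PMA concentrations of about 0.1, 1 and 10 µM.
- Use the remaining blood for a white cell count, smear and haematocrit. Report stimulated minus unstimulated area under the curve, both raw and per neutrophil.

A portable tube luminometer suits work beside the animals, while a heated plate reader with white plates is better for batches. Freeze PMA in single-use DMSO aliquots, handle it with gloves and keep both reagents dark. Practise on spare dog or other fresh blood first.

Standardise handling, anaesthesia and time of day, and avoid torpid animals. Wounds and lungworm can alter the signal independently of stress, so record health and treatment, and compare each hedgehog with itself from admission to release. Check that your approvals cover repeat sampling.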